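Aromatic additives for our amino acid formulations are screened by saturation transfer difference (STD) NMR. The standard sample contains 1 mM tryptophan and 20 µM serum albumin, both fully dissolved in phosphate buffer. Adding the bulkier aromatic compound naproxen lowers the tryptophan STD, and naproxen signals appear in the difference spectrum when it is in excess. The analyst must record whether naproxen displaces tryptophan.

Displacement is the appropriate reading. It becomes unsafe when the amino acid itself forms gel fibres, since an additive can co-assemble with them and alter both the solid fraction and exchange. In this sample, tryptophan is dissolved and receives saturation from a soluble protein with a limited set of sites, so follow the routine procedure.

1. Hold albumin, tryptophan, pH and temperature constant while increasing naproxen, because each can affect occupancy.
2. Record a protein-free control. Naproxen has methyl signals, and the irradiation must not reach them directly.
3. Collect saturated and reference spectra from 0.25 to 6 seconds, and calculate STD = (I₀ − Isat)/I₀. A single long saturation time would mix binding with relaxation effects.
4. Fit STD(t) = STDmax[1 − exp(−kt)] and plot STDmax × k against naproxen concentration, because this initial slope follows occupancy more faithfully.
5. Enter a reproducible, progressive decline as evidence of displacement. Claim a shared pocket only with further support, since binding elsewhere on a protein can also weaken affinity.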